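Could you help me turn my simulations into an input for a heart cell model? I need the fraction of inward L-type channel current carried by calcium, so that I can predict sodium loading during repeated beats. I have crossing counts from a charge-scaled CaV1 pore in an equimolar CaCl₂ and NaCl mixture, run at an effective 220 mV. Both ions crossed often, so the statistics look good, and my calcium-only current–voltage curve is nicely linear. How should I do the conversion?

The calcium share of the cation current is 2N(Ca)/[2N(Ca) + N(Na)], where N counts net inward crossings, but you need new counts first. Near 200 mV, simulated CaV1 selectivity can fall from tens to one to roughly even. Your cell model could then predict far too much sodium entry. The linear curve offers no protection, since a single salt cannot test whether Ca²⁺ blocks Na⁺.

1. Set the field E so that V = fELz is about 100 mV or less, where f is your scaling factor and Lz the box height.
2. Run replicates totaling tens of microseconds, expecting a few Ca²⁺ crossings per microsecond.
3. Confirm that Ca²⁺ strongly suppresses Na⁺ conductance relative to a sodium-only run at that voltage.
4. Calculate the current fraction from these runs alone, and carry its counting interval through to sodium loading.

Treat the result as provisional. Cells see much less calcium relative to sodium, and any further gain in selectivity below 100 mV is an extrapolation. Check the input against recordings made under physiological conditions.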